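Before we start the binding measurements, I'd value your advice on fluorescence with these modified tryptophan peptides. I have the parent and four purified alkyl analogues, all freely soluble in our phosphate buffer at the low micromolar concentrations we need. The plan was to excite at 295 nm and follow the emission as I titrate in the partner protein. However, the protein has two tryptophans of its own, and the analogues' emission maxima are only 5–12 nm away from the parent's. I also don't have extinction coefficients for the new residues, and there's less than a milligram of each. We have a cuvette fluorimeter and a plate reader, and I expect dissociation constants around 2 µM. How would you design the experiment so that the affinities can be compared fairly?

I'd use competition fluorescence anisotropy on the plate reader, provided it has polarisers. In your planned titration, the protein's tryptophans would swamp the signal before saturation, and shifts of 5 to 12 nm won't separate them. Competition gives every analogue the same readout and uses only micrograms.

Label the parent with fluorescein away from its binding face. Titrate 20 nM of this tracer with protein up to about 30 µM to get its Kd. Then hold the protein near that Kd and add each peptide in twelve twofold dilutions from about 100 µM, solubility permitting. Use triplicate 20 µL wells in black, low-binding 384-well plates with 0.01% Tween 20. Include unlabelled parent, free tracer and no-competitor controls, and read at 30 and 60 minutes to confirm equilibrium. Fit an exact competition model, since Cheng-Prusoff is unreliable here.

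Stock concentration errors carry straight into the affinities, so measure all five by quantitative NMR against an external standard. You recover the sample, and an absorbance reading then gives each extinction coefficient.

Without polarisers, you can measure anisotropy in the cuvette instrument if it has them, or borrow SPR time. If you must use intrinsic fluorescence, titrate protein into 1 to 2 µM peptide, subtract matched protein-only spectra, correct for inner filtering and fit the quadratic binding equation. Try the parent first to see whether the change clears the background.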